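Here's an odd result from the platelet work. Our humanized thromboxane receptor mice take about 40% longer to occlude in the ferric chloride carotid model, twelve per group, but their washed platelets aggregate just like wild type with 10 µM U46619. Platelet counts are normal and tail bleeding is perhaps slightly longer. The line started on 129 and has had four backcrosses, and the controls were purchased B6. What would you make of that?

My first suspect is the control group. Four backcrosses leave roughly 3 to 6% 129 genome, plus the region flanking the targeted locus, and purchased B6 also differ in microbiota and housing history. But your aggregation result doesn't clear the receptor, because 10 µM U46619 is near saturating and could hide a substantial loss of sensitivity.

- Background or husbandry is best tested with wild-type littermates from heterozygous crosses, matched for age and sex, with the surgeon blinded. If the difference vanishes, use littermates from then on.
- Reduced platelet receptor affinity, expression or coupling would show as a right-shifted U46619 curve. Try 0.03 to 10 µM in threefold steps, watching the lowest concentrations that reliably aggregate wild-type platelets. Since a synthetic agonist may miss a weaker response to the natural one, add low-dose collagen, around 1 to 2 µg/mL, with and without indomethacin to test endogenous thromboxane signaling. PAR4 peptide makes a useful comparator.
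- Reduced vascular receptor function becomes more likely if the platelets remain normal but littermates still differ. Check U46619 contraction in aortic rings, again with a full curve.

Run the platelet curves this week while setting up the crosses, and follow any shift with radioligand binding for receptor number. If the phenotype persists with normal platelet and vessel responses, SNP-type the flanking region and backcross further, since littermates don't control for linked 129 genes. I'd give the tail bleeding little weight, as that assay is too noisy for slight differences.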